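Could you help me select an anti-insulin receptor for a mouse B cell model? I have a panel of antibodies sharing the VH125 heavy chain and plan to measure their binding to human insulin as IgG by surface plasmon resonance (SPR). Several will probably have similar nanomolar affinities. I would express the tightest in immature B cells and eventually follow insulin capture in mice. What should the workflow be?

Use SPR to make a shortlist, keeping everything within severalfold of the leader, and let cells decide among those. One nanomolar pair in your family is known to trade places: the clone about twofold weaker as IgG retains insulin around ten times longer as an IgM receptor. Receptor format might be responsible, or assay conditions might. Cell ranking is your best bet, although its support from animals comes from different mouse models and does not prove it superior.

1. Express each shortlisted clone as membrane IgM, alongside a nonbinding control. Stain the receptor with a Fab to avoid crosslinking, and gate on the same receptor level throughout. Otherwise, higher expression can look like better binding.

2. Titrate singly biotinylated insulin to saturation on ice. Subtract background and divide each signal by its saturating value to estimate occupancy. Repeat with unlabeled insulin and a noncompeting detection antibody, keeping washes quick and identically timed.

3. Load labeled insulin, add excess unlabeled insulin, and sample over time. Fit signal = background + amplitude × exp(−koff × t). The retention half-life is 0.693/koff.

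4. Cross-check by loading 6 nM biotin-insulin, crosslinking with avidin and recording calcium flux, which probably reflects retention. Do not rank by the response to micromolar soluble insulin, since that can favor the clone that lets go faster.

5. Before predicting capture in mice, repeat the binding comparison at 37 °C with mouse insulin. Begin with 0.1 nM to 10 µM, and judge the order near physiological, subnanomolar concentrations.

6. Capture also depends on the host strain. To measure it, transfer 0.5–2 million GFP-marked cells into MHC-matched hosts given a sublethal 400 rads, and stain for bound insulin about a week later.

Build the model around the clone with the best occupancy and retention on cells, confirmed under host conditions, even if SPR puts it second.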